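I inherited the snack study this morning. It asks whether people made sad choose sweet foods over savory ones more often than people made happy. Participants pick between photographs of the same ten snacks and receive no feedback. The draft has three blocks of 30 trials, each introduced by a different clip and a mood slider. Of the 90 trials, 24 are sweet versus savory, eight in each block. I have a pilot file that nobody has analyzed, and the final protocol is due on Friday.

I will move all 24 sweet-versus-savory trials into the first block. Fresh clips can go on moving the slider while their effect on choices falls steeply, so the draft risks giving up a third to a half of the effect. Six fillers will stay to disguise the question. Everything else goes later, where I expect mood effects to be understated. Any extra critical trials would start block two.

Next I need the cost of each schedule. The pooled effect relative to block one is R = Σ w_b × λ^(b−1), with w_b the share of critical trials in block b and λ the fraction retained per block. Assuming λ = 0.45, the draft gives R = 0.55. Recruitment scales roughly as 1/R², so that means about triple the participants. Even λ = 0.7 nearly doubles the number.

Would adding later trials help? They cut noise but dilute the effect. From the pilot I will estimate p, the average proportion of sweet choices, and τ², the within-group variance of true choice proportions. Then I will take the schedule with the largest R/√(τ² + p(1−p)/n), where n counts critical trials.

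The preregistration will name the first-block group contrast as primary. If critical trials span blocks, I will counterbalance snack pairs across them and fit a mixed-effects logistic regression with group, block and their interaction. Coding block one as zero makes the group coefficient the initial effect. Any computational model gets a mood term multiplied by λ^(b−1), compared against λ = 1.

These retention values rest on slim evidence, and the schedules have not been tested head to head. I will plot choice differences by block and by position within blocks, since the slider cannot show that they persist. Blocks longer than about 32 trials would need piloting. I would spread the trials if the pilot showed a stable effect or we wanted the time course, and I would reconsider the plan if we added feedback.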